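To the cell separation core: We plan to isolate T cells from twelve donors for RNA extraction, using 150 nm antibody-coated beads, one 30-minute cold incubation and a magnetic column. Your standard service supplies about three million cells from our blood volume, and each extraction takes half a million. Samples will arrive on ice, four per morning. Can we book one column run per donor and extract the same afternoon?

Yes, after one consideration. A single exposure to a binding reagent can end when its most active fraction is used up, well before the target is full. That is probably why one incubation with these beads can leave cells at about half of capacity, and why maximal loading takes repeated rounds of fresh beads.

The shortfall costs something only if you need the maximum, or if too few cells stay on the column. You need captured cells, and the standard service gives six times your requirement. Book three mornings with four donors each. We'll do the usual single incubation and one column run per donor, and you can extract after lunch.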